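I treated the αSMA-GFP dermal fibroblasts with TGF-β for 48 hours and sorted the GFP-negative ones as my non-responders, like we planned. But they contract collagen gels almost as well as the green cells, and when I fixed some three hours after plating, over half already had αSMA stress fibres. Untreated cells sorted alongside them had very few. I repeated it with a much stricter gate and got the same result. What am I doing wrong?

Your sorting is probably fine, but GFP-negative doesn't mean non-responder here. The stress fibres and contraction suggest the reporter misses responding cells, which a stricter gate can't fix. The untreated control argues against plating as the cause.

1. Reporter lag is likeliest, because GFP can trail αSMA protein by days, though you'll need to confirm that in your cultures. Replate the negatives without TGF-β, with a receptor inhibitor such as 10 µM SB431542 to limit new induction, and check at 24 and 48 hours. If they turn green, try sorting at 72 to 96 hours or later, once staining shows that GFP has caught up.
2. The transgene may be silenced or missing in some cells. Suspect this if they stay dark but αSMA-positive even with continued TGF-β. Measure GFP and Acta2 mRNA in freshly sorted negatives: both being induced favours lag, while Acta2 alone favours a silent or slowly activating transgene. Earlier passages or a fresh isolate may help with silencing.

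For your next attempt, fix an aliquot at harvest and plot intracellular αSMA against GFP, with untreated cells as the baseline. That shows whether a distinct non-responding population exists at all. Before sorting on GFP, aim for over 90% of green cells and under 10% of dark cells to be αSMA-positive. If non-responders exist but GFP never resolves them, or 48 hours is essential, sort fixed cells on αSMA for molecular readouts. For contraction assays, use inhibitor-treated cells as an unactivated control, although they won't represent natural non-responders.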